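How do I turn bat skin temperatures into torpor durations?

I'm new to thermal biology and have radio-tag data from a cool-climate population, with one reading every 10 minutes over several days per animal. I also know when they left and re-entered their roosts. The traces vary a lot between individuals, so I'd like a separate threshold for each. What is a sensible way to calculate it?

Take all of one bat's valid, calibrated readings, find the 80th percentile, and go 3°C lower. For example, 35.5°C gives a threshold of 32.5°C.

You'll often see the mode or the pre-emergence reading used as the starting point. In your climate, either can make torpor look normal, because bats may spend days cold and even set off with low skin readings.

Do plot every result! If a bat was warm for less than about a fifth of its record, the percentile misses the warm readings too. Watch for thresholds below roughly 30°C and long cold stretches counted as normal, especially in early-spring or post-lactating females. Keep those bats, but treat their totals as minimum estimates.

For durations, add up runs of at least two readings below threshold between final return and next emergence. Use calendar days when the bat stays home, and skip days missing over 60 minutes.

This is a rule of thumb without physiological validation, so check that your conclusions survive a higher percentile, different margins, and dropping the questionable animals.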